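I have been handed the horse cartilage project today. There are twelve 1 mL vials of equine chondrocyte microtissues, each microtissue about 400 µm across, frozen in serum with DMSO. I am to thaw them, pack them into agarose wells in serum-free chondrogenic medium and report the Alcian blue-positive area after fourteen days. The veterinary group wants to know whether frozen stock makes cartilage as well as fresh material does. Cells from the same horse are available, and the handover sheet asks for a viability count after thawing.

The quick route would be to tip each vial into chondrogenic medium, but that removes DMSO and protein together. Surface cells can die, presumably because the osmotic pressure exerted by proteins, the oncotic pressure, drops abruptly. Those surfaces are about to become my joints. Dead cells apparently stay trapped there, leaving seams poor in glycosaminoglycan that can outlast the fortnight. I would blame freezing for damage done by my wash.

The viability count would hardly warn me. At uniform cell density, a shell of thickness t holds 1 − (1 − t/R)³ of the cells in a sphere of radius R. Mine could lose their outer 10 µm and still be about 86% viable.

So I need to get the DMSO out while protein stays high, and only then lower the protein. With every solution warm, I will proceed as follows:

1. I will thaw at 37 °C and wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum.
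2. I will soak the microtissues in 50% serum for five minutes.
3. I will move them to 10% serum for another five.
4. I will wash and resuspend them in serum-free chondrogenic medium.

Fusion should run at 2% oxygen, since 20% also gives pale joints. If there is a choice of vials, I will take five-day microtissues over ten-day ones.

The evidence is thin, the mechanism is unproven, and I cannot assume horse cells behave the same way. My pilot will therefore include stepwise-washed, directly diluted and never-frozen microtissues, matched for animal, culture age and oxygen. Confocal live/dead imaging, with an ethanol-killed control, will show where any dead cells lie. Resazurin alone will not do, because its signal can fall after thawing despite high viability. On day fourteen I will inspect the interfaces as well as measuring the stained fraction. If a working batch has dead surfaces, I will thaw another.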